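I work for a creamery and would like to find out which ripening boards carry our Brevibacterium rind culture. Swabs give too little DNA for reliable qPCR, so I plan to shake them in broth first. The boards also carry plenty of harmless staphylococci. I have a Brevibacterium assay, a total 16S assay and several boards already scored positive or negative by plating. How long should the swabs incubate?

Most people would follow total 16S and stop when it flattens. That would probably time the staphylococci, while a slower minority could still be multiplying without visibly moving the total. You need the curve for Brevibacterium itself.

Incubate swabs from known-positive and known-negative boards in separate flasks. Pellet an aliquot at the start and at regular intervals, continuing well past the 16S plateau. Run both assays with the same DNA mass per reaction, so that copies reflect the target's share of the DNA. Plot the positive boards apart from the negative ones, because a pooled median can conceal a rise confined to a few. Harvest where the positives are highest and clearly above the negatives, extending the series if they are still climbing.

Try your broth even if it differs from the recommended pure-culture medium, since growth from a mixed swab can defy those recommendations. Success is not assured, and timings from other organisms will not transfer. If the positives never rise, change the conditions. Report presence only, as incubation distorts the original proportions.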